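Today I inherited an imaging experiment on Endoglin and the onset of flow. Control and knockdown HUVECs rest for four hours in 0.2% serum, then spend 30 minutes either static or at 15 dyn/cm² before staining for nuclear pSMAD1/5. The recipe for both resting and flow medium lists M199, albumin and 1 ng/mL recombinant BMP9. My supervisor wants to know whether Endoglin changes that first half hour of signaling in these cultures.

The low serum makes me pause. Serum is ordinarily the source of BMP9 and BMP10, and at 0.2% it contributes only about 1–30 pg/mL BMP9. ALK1 responds half-maximally near 50 pg/mL. With so little available, losing a protein that helps capture ligand can look more damaging than it would in blood. That is when I would move the main experiment into unstarved cells in 20% serum.

But our recipe provides 1,000 pg/mL BMP9 throughout. That is about twenty times the half-maximal concentration and within the circulating range, so these cells are not short of ligand. Nor am I being asked about adaptation, which would call for a 24-hour sample.

I can keep the design. I will confirm the knockdown, fix the static and sheared slides together, and image them with identical settings. Then I will average nuclear intensity per slide and compare the flow responses of the two groups across independent cultures. Whatever difference I find, or fail to find, I will report as the acute result in BMP9-supplemented HUVECs.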